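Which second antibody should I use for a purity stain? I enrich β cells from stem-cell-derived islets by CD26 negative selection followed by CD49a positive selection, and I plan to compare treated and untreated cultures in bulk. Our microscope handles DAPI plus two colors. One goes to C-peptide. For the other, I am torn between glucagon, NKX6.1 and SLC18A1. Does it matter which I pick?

It does, and I would give that channel to somatostatin. Your selection can bring δ cells along, sometimes enough to account for most of the C-peptide-negative cells. None of your three candidates would tell you what they are. Experience varies between labs, so test this on your own line.

Seed at low density to keep cell boundaries clear, and classify about 500 DAPI+ cells per preparation. C-peptide alone indicates a presumptive β cell, somatostatin alone a δ cell, both a polyhormonal cell, and neither something else. Express each class as a fraction p of all n cells counted. The 95% counting margin is about 1.96 × √(p(1−p)/n).

Do this separately for treated and untreated samples. If one contains more δ cells, genes such as SST and HHEX will look upregulated even when no cell has changed its expression. With enough replicates, you can include the δ fraction as a covariate. Keep the glucagon and SLC18A1 antibodies for a second aliquot in case many cells remain double-negative.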